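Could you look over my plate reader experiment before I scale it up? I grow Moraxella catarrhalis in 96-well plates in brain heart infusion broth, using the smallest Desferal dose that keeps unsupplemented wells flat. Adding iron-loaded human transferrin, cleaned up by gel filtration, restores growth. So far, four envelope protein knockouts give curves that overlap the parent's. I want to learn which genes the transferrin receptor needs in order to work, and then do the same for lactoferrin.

Before scaling up, put a tbpA deletion through the same assay. Your flat wells contain no transferrin, so they cannot tell you how cells obtain iron once it is added. Under mild chelation, cells lacking the receptor can still grow, probably on iron released from the protein. Gel filtration does not prevent this. Any of your four genes could therefore be essential to the receptor and still give a normal curve.

Here is the plan I would follow.

1. Set up the parent, a tbpA deletion and an lbpA deletion across a Desferal series. Try 10, 20, 30, 40 and 50 µg/ml, extending it if needed. Those values come from agar and are not established for broth.
2. Inoculate log-phase cells at one common density, without starving them first. At each dose, include human transferrin, human lactoferrin, non-host transferrin and buffer wells. Hold the protein dose fixed, and recalibrate if you change it.
3. For each human protein, find the doses at which its receptor mutant stays at the buffer baseline throughout the run while the parent grows strongly. Everything else depends on this choice. The ranges may differ, since lactoferrin grips iron more tightly. If no dose qualifies, adjust the conditions before screening.
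4. Rerun the four knockouts on both proteins at the lowest and highest qualifying doses. Record OD600 in five or six replicates.
5. Put the receptor mutants on every microplate. If one grows on the protein it should be unable to use, repeat with more Desferal.

Normal curves at both ends support dispensability. Failure at the top dose alone does not identify a receptor component, because accessory transporters such as CopB can become necessary there. Residual growth where the receptor mutant fails, or a defect on both proteins, suggests an indirect role. Check those candidates by complementation and by combining each deletion with the receptor deletion.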